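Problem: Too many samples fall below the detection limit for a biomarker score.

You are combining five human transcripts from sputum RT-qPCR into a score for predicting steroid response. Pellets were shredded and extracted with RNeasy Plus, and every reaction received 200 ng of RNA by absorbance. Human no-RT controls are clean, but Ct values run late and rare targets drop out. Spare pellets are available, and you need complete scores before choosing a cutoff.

Clean human controls say nothing about bacterial DNA, which absorbance counts as RNA. Bacteria probably survived lysis, letting their DNA escape removal. Check with universal bacterial PCR, omitting reverse transcription and including a no-template control.

If positive, re-extract, because repeated DNase degrades RNA. Vortex about one million cells for 5 minutes in 350–600 µL of RLT Plus with mixed 0.5 and 1.0 mm ceramic beads. Centrifuge at 12,000 × g for 1 minute, run the supernatant through the gDNA eliminator, and purify without DNase. Evidence is limited, so repeat the check before rescoring.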